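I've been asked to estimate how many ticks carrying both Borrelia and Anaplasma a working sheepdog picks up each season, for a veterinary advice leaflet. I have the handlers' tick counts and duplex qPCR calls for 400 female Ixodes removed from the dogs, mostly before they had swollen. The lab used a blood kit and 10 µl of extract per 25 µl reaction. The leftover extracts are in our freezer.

The obvious move is multiplying tick counts by the double-positive fraction. But extracts of host-collected ticks, even flat ones, can completely suppress one target while the other looks normal, hiding coinfections. Not every lab sees this, so I'll check. I'll spike both targets into 40–50 negative extracts across feeding stages, run 2, 5 and 10 µl beside a spike-only control, and count failures per target. Using a failure-free volume, probably 2 µl, I'll retest in duplicate every tick negative for either organism. Only then will I multiply.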